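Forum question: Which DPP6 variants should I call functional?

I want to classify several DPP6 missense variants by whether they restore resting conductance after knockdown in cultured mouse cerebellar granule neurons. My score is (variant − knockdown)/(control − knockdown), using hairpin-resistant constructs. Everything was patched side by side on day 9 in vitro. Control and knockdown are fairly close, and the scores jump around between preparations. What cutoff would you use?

Best answer: Hold off on a cutoff, because your denominator is probably too small at that age. These neurons keep changing electrically until about two weeks, when DPP6 knockdown lowers conductance much more. Side-by-side controls cannot create that missing gap, and dividing by a small gap magnifies noise. Redo the panel, including wild-type rescue, on days 14–18 from plating, once controls fire strong trains and show stable resting potential and input resistance. Support for this window is qualitative, so first check your control–knockdown gap around days 10, 14 and 18.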